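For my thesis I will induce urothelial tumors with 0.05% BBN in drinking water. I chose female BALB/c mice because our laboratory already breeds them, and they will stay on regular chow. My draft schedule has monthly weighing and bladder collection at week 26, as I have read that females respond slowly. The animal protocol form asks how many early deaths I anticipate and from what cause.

Survival is limited by whichever serious disease arrives first. A forecast based on slow bladder tumors therefore works only if nothing precedes them. That is reasonable for C57BL/6 females, but BALB/c females on your regimen usually develop invasive urothelial carcinoma in the renal pelvis or ureter. By 17–20 weeks, expect it in almost nine of ten evaluable mice, against at most two of ten with bladder cancer.

Hence your form should name upper tract carcinoma as the probable cause of weight loss and death, and allow for losing roughly a third before week 20. Schedule collection near week 17, with frequent checks of weight, posture and urinary blood from month one.

Histology can only detect cancer in the tissue collected, so taking bladders alone would leave those deaths mislabeled as toxicity. Section both renal pelves and both complete ureters as well, including from casualties. Specify one chow, because a purified diet can alter where tumors arise.

The evidence comes mainly from one institution. Run a pilot to verify that failing mice have invasive upper tract lesions and undiminished water intake.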